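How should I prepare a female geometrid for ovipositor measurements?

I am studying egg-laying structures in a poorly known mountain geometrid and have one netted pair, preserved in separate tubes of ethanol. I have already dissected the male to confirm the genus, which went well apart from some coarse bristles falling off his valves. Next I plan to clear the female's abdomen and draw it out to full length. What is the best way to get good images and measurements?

Keep those bristles, and photograph the female before you draw her out. In Mimallonidae, females can carry loose setae, apparently shed by their mates, in pouches next to the papillae anales. Extension can spill most of that load, so a tidy preparation may hide it. The evidence is slight even in that family and may not apply to yours, but a shedding male and a sole female justify the precaution.

Photograph his bristles and check his tube for more. Using a fresh dish and different tools, submerge her macerated abdomen and take dorsal and ventral focus stacks with the tip retracted, before any brushing or rinsing out. Record any pouches and their fullness. Lengthen the segments slowly, transfer anything released to separate left and right microvials, and photograph the same aspects again to see what changed.

Compare any saved setae with his and hers for length, thickness and shape, and check for sockets in the pouch lining. A match to his would suggest transfer but would not explain its purpose. If you find neither pouches nor lodged material, clean, stain and measure normally.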